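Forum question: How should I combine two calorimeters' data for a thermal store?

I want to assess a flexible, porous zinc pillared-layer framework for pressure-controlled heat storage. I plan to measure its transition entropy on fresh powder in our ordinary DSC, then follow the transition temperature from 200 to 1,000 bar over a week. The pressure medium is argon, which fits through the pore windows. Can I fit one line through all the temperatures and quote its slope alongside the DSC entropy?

Best answer: Only if the powder is still the same material at the end of the week. Calorimetry under about 1 kbar of nitrogen lastingly changes ZIF-4(Zn), starting within hours. Back at ambient pressure, its transition is about 50 K higher and its entropy change per gram is roughly a tenth of the original. Prolonged runs also turn much of it into an inactive dense polymorph. If argon does anything comparable to your framework, you would be quoting one material's entropy beside a slope drawn through two.

1. Record a wide ambient-pressure DSC scan and a room-temperature diffraction pattern on fresh powder.
2. Repeat both after the entire pressure and temperature program. This is the essential step. A shifted or smaller peak, or new reflections, means you should treat the powder as a new material.
3. If it has changed, measure the ambient transition after progressively longer exposures, and pair the pressure data with the post-exposure result.
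4. Fit dT/dp to pressurized points alone. In ZIF-4(Zn), even the recovered powder's ambient point sits below their line. Verify the slope and heat with isothermal pressure sweeps.
5. Use diffraction to find the mass fractions of any dense phase and of framework that does not transform on cooling. The active fraction is f = 1 − w(dense) − w(untransformed). Report ΔS per total mass and ΔS/f.
6. If you cannot measure w(untransformed) after exposure, use the fresh value. Some inactive material could then go uncounted, so ΔS/f is a lower bound, provided the two fractions do not overlap.
7. Measure every batch and recheck before reuse. Exposed ZIF-4(Zn) batches differ by tens of kelvin and lose more heat over long storage and repeated runs.

Draw your single line only if the before-and-after measurements match and the ambient point falls on the argon trend. Book the repeat DSC and diffraction now, and keep two datasets until then.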